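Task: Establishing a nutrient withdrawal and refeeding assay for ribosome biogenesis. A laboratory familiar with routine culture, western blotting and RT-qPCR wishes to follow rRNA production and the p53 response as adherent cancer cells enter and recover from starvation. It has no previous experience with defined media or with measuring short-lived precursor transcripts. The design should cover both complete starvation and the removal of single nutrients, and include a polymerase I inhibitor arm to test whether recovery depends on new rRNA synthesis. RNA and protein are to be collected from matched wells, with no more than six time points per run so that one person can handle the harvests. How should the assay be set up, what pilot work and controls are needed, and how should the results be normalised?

I would harvest at baseline, after 2 and 6 hours of starvation, and at 0.5, 2 and 6 hours after refeeding. Seed matched six-well plates to stay below 80% confluence, using a p53 wild-type line.

Use glucose-free EBSS for complete starvation. For single withdrawals, reconstitute deficient DMEM with 10% dialysed serum, omitting glucose, glutamine or leucine. Fully reconstituted medium is the control, and cells should adapt to it overnight. Wash twice with warm destination medium, including time-matched fed controls.

Refeed with vehicle or 1 µM BMH-21, and keep some wells starved. Include inhibitor-treated fed cells, since Pol I inhibition itself induces p53, and 10 µM nutlin as a positive control. Without glutamine, a normally effective Pol I inhibitor dose may neither lower pre-rRNA nor raise p53. If treating deprived wells, titrate against both readouts in that medium before inferring a downstream block.

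First pilot one withdrawal over 1 to 24 hours, adjusting the schedule so EU incorporation falls clearly without cell loss. Starvation can slow processing, so 47S may persist while synthesis falls. Phospho-S6K should fall and rebound. Then run three independent experiments per nutrient.

Measure 47S with efficiency-tested primers spanning the first 5′ ETS cleavage site, using DNase-treated RNA, random priming and no-RT controls. Lyse directly in the well and stagger treatments, because the precursor turns over within minutes in fed cells.

Normalise to two reference transcripts shown to be stable in the pilot, then to time-matched fed controls (each medium's own vehicle for drug effects), with statistics on ΔCt. If references shift, add a spike-in proportional to cell number. Normalise p53 and p21 to total protein, and confirm key recovery results with a 30-minute EU pulse.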